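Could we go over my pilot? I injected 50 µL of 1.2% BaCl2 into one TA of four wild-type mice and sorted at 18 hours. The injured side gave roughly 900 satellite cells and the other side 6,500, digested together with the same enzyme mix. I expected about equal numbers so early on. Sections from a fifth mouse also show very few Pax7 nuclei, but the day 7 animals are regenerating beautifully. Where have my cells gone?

Most have probably died, and the likeliest reason is the 50 µL volume. BaCl2 is often described as sparing satellite cells, but that much kills most of them in the first day and delays division in the rest. The survivors catch up within days, so good regeneration at day 7 fits. Your sections point the same way, and the 6,500 from the other leg clears the enzyme mix.

The sort may exaggerate the loss, though. Activated cells enlarge and shift their markers, particularly losing CD34, so they can slip outside resting gates. Pax7 also dims, which could affect the sections. Swollen, necrotic muscle gives more debris and poorer recovery too.

First reopen your files, widen the scatter gate and look for integrin α7 or VCAM1 positive cells among the lineage negatives. Then stain spare sections for Pax7, MyoD and laminin alongside uninjured muscle. Plenty of MyoD positive cells with weak Pax7 would mean you were missing them, while few of either supports real loss. A Pax7 lineage reporter induced before injury would settle any remaining doubt.

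For the next run, pilot 10 µL of 1.2%, delivered along the TA with a microsyringe. Even that loses about half, so budget on about 1,800 per TA until you have your own counts and pool accordingly, or harvest at day 3 if your question allows. Check sections at several levels, since undamaged regions contribute resting cells, and improve needle placement before raising the volume. For late regeneration endpoints, 50 µL is still fine.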